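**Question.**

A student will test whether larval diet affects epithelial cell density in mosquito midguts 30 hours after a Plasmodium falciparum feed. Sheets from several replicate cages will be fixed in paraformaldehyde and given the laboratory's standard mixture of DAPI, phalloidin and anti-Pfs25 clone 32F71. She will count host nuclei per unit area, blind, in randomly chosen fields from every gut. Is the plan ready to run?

**Model answer.** An antibody is being applied after a chemical treatment, and a modified binding site can make its target seem scarce. Sugars on the protein ApoE, for example, weaken its detection by one antibody, possibly by obstructing the site. Here, 32F71 apparently fails to recognise paraformaldehyde-fixed ookinetes, probably because its epitope is changed, so infected sheets may well look parasite-free.

For that to bias the result, the parasite signal would have to enter the measurement or guide the choice of guts or fields. It does neither. Every gut is included, the fields are random, and host nuclei are counted with DAPI, which works well after this fixation. Even an entirely blank antibody channel leaves the densities unchanged. She should run the plan as written.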